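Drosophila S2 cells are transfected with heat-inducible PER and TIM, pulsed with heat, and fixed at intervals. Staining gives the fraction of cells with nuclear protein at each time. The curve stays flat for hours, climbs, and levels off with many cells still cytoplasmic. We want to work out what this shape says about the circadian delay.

Follow the protein. TIM carries PER, and importin α1 binds TIM to bring both inside. Roughly, then:

Observed lag = time to make protein + time to become ready for import + time awaiting transport.

Scarce importin, apparently a feature of some sublines, enlarges the last term and leaves cells cytoplasmic. One curve cannot separate these terms, so vary the transport supply.

Immunoblot for importin α1. Transfect wild-type PER and TIM with either empty vector or constitutive, full-length importin α1. About two days later, induce at 37°C for 30 minutes. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, and blind-score at least 100 cells per condition, separating nuclear from uniform staining.

An earlier rise or higher plateau means that transport capacity was limiting. In that case, compare variants at one fixed importin dose, alongside unsupplemented wells.

Evidence for low endogenous importin is mostly indirect, and phosphorylation may still impose a real delay. Extra importin does not alter period in flies, so clock conclusions require pacemaker neurons.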